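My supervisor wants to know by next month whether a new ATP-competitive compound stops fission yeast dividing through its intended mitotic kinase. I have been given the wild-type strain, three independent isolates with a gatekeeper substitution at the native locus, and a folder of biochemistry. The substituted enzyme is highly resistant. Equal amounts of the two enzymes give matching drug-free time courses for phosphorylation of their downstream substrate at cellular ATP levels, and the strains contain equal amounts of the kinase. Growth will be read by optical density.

Before ordering anything, I should ask whether these strains make a fair comparison. Gatekeeper changes often cost a kinase activity. A strain can lose about half and still grow normally, apparently by depending more on another kinase. If the compound hits that one as well, the added sensitivity can cancel or outweigh the resistance. The evidence for this is narrow, but it means that healthy growth alone would not reassure me.

The time courses do reassure me. They measure a separate substrate, without inhibitor, at equal enzyme amounts, and they match. Abundance in the cells matches too. No activity has been lost for another kinase to replace, so I have no reason to screen for backups or buy inhibitors that hit or spare them. The usual comparison will do.

1. I will start the wild type and all three isolates at the same density from exponentially growing cultures. Separate isolates guard against a stray mutation.
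2. I will give each a full dilution series with constant solvent, including solvent-only wells and medium blanks.
3. I will titrate an unrelated drug alongside to catch any general change in drug sensitivity.
4. I will read the plates before the controls saturate, normalize each strain to its own solvent wells, and fit the EC50 values.
5. For each independent experiment, I will calculate R = EC50(mutant)/EC50(wild type). I will take the mean of log R, add and subtract t times its standard error, and convert back to get a confidence interval. I want enough repeats to resolve a 1.5-fold shift.

If R is clearly above one for our compound and near one for the unrelated drug, I will report support for on-target action. If it sits tightly around one, I will report that inhibition of this kinase alone probably does not explain the growth arrest.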